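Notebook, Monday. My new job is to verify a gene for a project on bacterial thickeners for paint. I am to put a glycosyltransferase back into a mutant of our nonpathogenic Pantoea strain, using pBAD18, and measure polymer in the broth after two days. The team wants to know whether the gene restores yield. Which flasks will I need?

Induced flasks alone could fool me. Erwinia amylovora EAMY_2231 restores secretion uninduced but loses that rescue on induction. I don't know that ours will, so I'll cover both zero and 0.2% (w/v) arabinose, without glucose, against empty-vector mutant controls.

If induction rescues poorly, I'll grow wild type with gene or vector both ways. Should the induced gene depress growth or polymer per cell density below induced vector, that failure won't disqualify it. If my uninduced mutant flasks repeatedly recover, I'll call the gene confirmed and skip arabinose.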